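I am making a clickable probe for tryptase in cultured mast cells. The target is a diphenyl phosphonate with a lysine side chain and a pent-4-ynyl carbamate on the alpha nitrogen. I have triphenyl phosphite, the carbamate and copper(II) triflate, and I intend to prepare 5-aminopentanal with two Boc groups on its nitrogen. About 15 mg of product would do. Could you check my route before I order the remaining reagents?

Change the aldehyde to 5-azidopentanal. A second Boc group stops the aldehyde cyclising, but expect 5% or less from the condensation, possibly because the Lewis acid removes one Boc. The azide should give about 60–70%, although that rests on few examples, so run a pilot.

1. Heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. Extract into ether and wash out inorganic azide before the material meets dichloromethane, acid or copper. Small azides can explode, so keep batches small, use a shield and never distil.
2. Oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, from 0 °C to room temperature.
3. Stir the aldehyde, your carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. The alkyne survives, provided you add no reductant that could start cycloaddition.
4. Reduce the purified product with polymer-supported triphenylphosphine in THF for about 72 hours at room temperature, including water to hydrolyse the iminophosphorane. Filter.

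Confirm azide loss by infrared, and check the alkyne and both phenyl esters by NMR and mass spectrometry.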